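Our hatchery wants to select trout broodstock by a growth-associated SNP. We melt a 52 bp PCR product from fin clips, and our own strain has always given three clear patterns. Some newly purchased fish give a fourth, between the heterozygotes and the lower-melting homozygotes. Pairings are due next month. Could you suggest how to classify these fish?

Keep them out of the pairing list until you have checked the DNA beneath your primers. The new stock may carry a variant there. Even at the 5' end, it can slow the first copying of one chromosome, so a heterozygous fish melts more like a homozygote for the allele that primes properly. Widening your scoring bins would conceal that error.

1. Retest the fish to exclude a loading problem, viewing both normalised and derivative curves.
2. If the pattern returns, sequence about 500 bp spanning the SNP from an unusual fish, a typical heterozygote and a homozygote. Use flanking primers, since the assay primers overwrite their own sites.
3. If either site varies anywhere, retire the assay. Type this season's breeders by sequencing while you validate a relocated primer on about two dozen fish from both stocks.
4. Sequence some apparently homozygous newcomers too, because losing an allele entirely leaves an ordinary curve.

The 5' effect is only lightly documented, and these sequences will tell you whether it fits your fish.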